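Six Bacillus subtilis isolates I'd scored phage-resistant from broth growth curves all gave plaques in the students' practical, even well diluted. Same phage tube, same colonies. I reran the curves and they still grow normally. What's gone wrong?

Trust the plaques. If you get individual ones at high dilution, the phage is replicating, and your broth assay is missing susceptible isolates.

Most likely, infection is too slow in broth to dent the curve, through poor adsorption or too little phage added too late. Match the practical's medium and temperature, add 5 to 10 mM magnesium and about 1 mM calcium, and infect at OD600 0.05 to 0.1 with multiplicities of 0.1 and 10. Alternatively, lysogens or resistant cells may take over quickly. Turbid plaques suggest lysogeny, and reading every ten minutes may reveal a dip.

To distinguish these, titre the low-dose supernatant at the start and after four hours. Little increase means poor infection, while a large rise means growth is masking it. Meanwhile, rescore all six by efficiency of plating against your susceptible host.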